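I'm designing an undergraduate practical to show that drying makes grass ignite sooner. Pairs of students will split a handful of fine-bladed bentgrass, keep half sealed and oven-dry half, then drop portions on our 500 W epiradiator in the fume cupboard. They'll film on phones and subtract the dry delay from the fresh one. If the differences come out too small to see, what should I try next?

Best answer. Look at the two delays before subtracting. You are relying on a gap between waiting times, while using conditions that leave hardly any wait. Once a driving force brings both times down to about the duration of loading, their difference is mostly handling noise.

Bentgrass blades are thin enough that even fresh ones may flare on touching the disc. Your students would get roughly zero minus zero, and leave believing that moisture hardly matters. Pooling the class results is unlikely to change that.

Slow the heating down. A 500 W disc can light fine grass instantly by contact, but on 2-mm wire mesh 1 cm above it, at 370–400 °C, delays run to about 1–4 s. Confirm that temperature with a thermocouple, and issue 0.2 g portions cut into 2-cm lengths. Filming at 25 frames per second should then be enough. Rehearse beforehand, setting the mesh high enough that dry leaves show a clear pause and low enough that fresh ones still flame. Lock it there so that every pair uses the same exposure.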